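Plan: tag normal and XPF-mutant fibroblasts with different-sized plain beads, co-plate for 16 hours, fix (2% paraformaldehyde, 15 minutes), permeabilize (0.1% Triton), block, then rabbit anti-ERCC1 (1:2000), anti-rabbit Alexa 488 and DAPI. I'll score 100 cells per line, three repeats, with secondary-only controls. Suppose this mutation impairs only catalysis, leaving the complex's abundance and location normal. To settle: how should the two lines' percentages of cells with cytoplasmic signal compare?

Let's start with what the antibody sees. ERCC1 travels with XPF and depends on it for stability, so we are effectively looking at where the complex sits. If the mutation only disables catalysis, we have the same amount of antigen in the same, predominantly nuclear, place in both lines.

Could processing create cytoplasmic staining in the mutant cells? Mild fixation followed by Triton can let some soluble protein move, and a rabbit antibody can bind off target, which our secondary-only control would not reveal. But to change the comparison, those effects must favour one line. Our cells share a coverslip, fixative and antibody solution, and we have stipulated normal abundance and location. Any such background should therefore lift both percentages together.

We might also wonder about the beads, since they sit in the cytoplasm and differ in size. Plain beads carry no dye, though, and any glint or adsorbed antibody would appear as discrete round objects that we can distinguish from diffuse staining. Provided we wash off free beads before mixing and skip ambiguously tagged cells, they should hardly affect the score.

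So we expect about the same percentage in both lines, probably low, with mostly nuclear staining. The absolute figure will depend on our threshold, and differences of a few percentage points are ordinary with 300 cells per line. A substantial, reproducible excess in the mutant would argue against a purely catalytic defect.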